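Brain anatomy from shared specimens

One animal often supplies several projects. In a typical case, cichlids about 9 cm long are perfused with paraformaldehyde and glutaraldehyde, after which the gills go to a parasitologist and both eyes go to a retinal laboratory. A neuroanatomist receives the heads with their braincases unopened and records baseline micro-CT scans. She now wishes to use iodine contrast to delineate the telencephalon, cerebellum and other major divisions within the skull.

Stain these heads as received, with no further dissection. Fish heads normally need their lenses removed first, because lenses accumulate enough iodine to harden the beam and throw dark bands over adjacent brain. Here the lenses left with the eyes, so that artefact has no source. The braincase can also remain unopened, as iodine reaches the brain of a small fish within days by way of the skin, mouth, nostrils and severed neck.

1. Make up an aqueous solution containing 1% iodine and 2% potassium iodide (w/v).
2. Give each head 50 mL, keep it stirring at room temperature, and supply fresh solution every day. Plan on four days, but run one head ahead of the rest to confirm the schedule.
3. Scan that head whenever the solution is changed, holding the settings constant. Acquire matching scans of water and air.
4. Standardise each grey value g as HU = 1000 × (g − g_water)/(g_water − g_air).
5. Overlay the series on the baseline by registration and make the routine check for streaks.
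6. Plot intensity along lines through the olfactory bulbs, telencephalon, cerebellum and medulla, keeping clear of the ventricles.
7. Note the steepness of the boundaries, the mean difference between brain and cavity, and the brain's interquartile range. The range widens as iodine arrives and later narrows.
8. End staining once the last region of interest is crisply bounded, well contrasted and beyond its maximum range. A trough in mid-profile suggests that more time is needed, although myelination influences the shape too.
9. State shrinkage for each division as 100 × (initial width − final width)/initial width.

Avoid soaking longer than necessary, because anterior regions may overstain while thicker or posterior ones catch up. Linear shrinkage near 15% is a loosely supported expectation for unbuffered iodine, so measure it in the material at hand. The finished scans are suitable for segmentation, but regional brightness need not reflect tissue composition alone.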